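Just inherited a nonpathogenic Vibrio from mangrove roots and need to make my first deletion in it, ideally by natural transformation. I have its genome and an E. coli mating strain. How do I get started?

Mate in an IPTG-inducible tfoX plasmid, such as pMMB67EH-tfoX, to switch on competence. First check antibiotic sensitivities and confirm that comEA, comEC and the pilus genes are intact. Counterselect E. coli by its auxotrophy, if it has one, or use a rifampicin-resistant recipient.

Build a PCR donor with a resistance cassette between 3 kb flanks of your target. Following the V. natriegens method, grow overnight at 30 °C in salty LB with selection and 100 µM IPTG. Dilute 1:100 into 350 µl of Instant Ocean (28 g/L) with IPTG and 200 ng of donor. Leave static for five hours, recover in broth for two, and plate alongside a no-DNA control. Verify with primers outside the flanks.

If transformants are real but too rare for routine use, try coexpressing tfoX with qstR, a second regulator of the uptake genes that can be limiting. If two or three attempts yield nothing, conjugate a sacB suicide vector with 1 kb flanks instead.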